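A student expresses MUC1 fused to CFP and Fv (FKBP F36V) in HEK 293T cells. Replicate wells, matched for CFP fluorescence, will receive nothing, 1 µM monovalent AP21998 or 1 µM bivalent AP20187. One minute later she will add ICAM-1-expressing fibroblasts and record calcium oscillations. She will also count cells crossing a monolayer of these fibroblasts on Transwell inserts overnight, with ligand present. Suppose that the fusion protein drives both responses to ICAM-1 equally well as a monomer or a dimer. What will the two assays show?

Neither readout senses dimerisation directly. The calcium trace reports cytosolic calcium from any source, and the Transwell count reflects cells that survive, move and get through the fibroblasts. AP20187 should pair the Fv domains, while AP21998 occupies them without bridging. If monomer and dimer work equally well, any difference between treatments would need another cause.

The obvious candidate is binding to the cells' own FKBPs, since FKBP12 can regulate calcium release channels and the fibroblasts also sit in ligand overnight. However, both compounds carry a bulky group that fits the cavity made by F36V and greatly weakens binding to wild-type FKBP12. They also lack the surfaces through which FK506 and rapamycin inhibit calcineurin and mTOR. To alter the result, residual binding would have to disturb a large share of an abundant protein pool and measurably change signalling or movement. Some binding at 1 µM is possible, but an effect that large is unlikely.

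I would also ask what she would see if the fusion contributed nothing. Adding fibroblasts can trigger calcium transients mechanically, and some 293T cells will cross gaps in a monolayer, so three matching groups could also represent background alone. Under your supposition there is a real ICAM-1 response on top of that background, and the prediction is unchanged. Cells expressing CFP-Fv without MUC1, and fibroblasts lacking ICAM-1, would demonstrate that margin. Counting CFP-positive cells would exclude stray fibroblasts.

She should see ICAM-1-triggered calcium oscillations of similar size and frequency in untreated, AP21998-treated and AP20187-treated wells, and similar numbers of cells crossing overnight in all three. The monovalent ligand should not suppress either response, and the bivalent ligand should not enhance either.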